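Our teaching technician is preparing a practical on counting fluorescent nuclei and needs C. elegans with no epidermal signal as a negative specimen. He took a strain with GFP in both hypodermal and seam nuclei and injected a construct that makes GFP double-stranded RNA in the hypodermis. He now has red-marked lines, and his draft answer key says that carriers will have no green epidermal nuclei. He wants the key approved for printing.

The key should wait, because students may well find a bright row of seam nuclei along each side. It assumes that systemic RNAi will carry silencing into adjacent cells. Yet an intron-spaced hairpin expressed in the hypodermis can remove much of that tissue's GFP with no visible loss from the seam, even when RNA transport is normal.

First check the plasmid map. The driver should be dpy-7syn1, because the unmodified dpy-7 promoter is slightly active in dividing seam cells and could blur the distinction. Next, photograph non-red siblings at the stage the class will use, choosing one exposure per tissue. Photograph carriers at those settings and record each tissue as absent, reduced or unchanged. Expect some carriers to retain hypodermal signal too.

Write the key from those images, since seam sparing rests on little evidence and other labs do see spread from some tissues. If the seam stays bright, these lines would make a good exercise in identifying seam cells. Use worms without GFP as the negative specimen.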